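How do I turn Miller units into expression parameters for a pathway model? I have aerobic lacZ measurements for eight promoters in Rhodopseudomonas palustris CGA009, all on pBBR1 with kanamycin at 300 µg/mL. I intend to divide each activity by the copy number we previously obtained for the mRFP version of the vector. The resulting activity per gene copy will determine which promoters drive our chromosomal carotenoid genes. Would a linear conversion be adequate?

Best answer: Check your denominator before fitting anything. In CGA009, kanamycin holds pBBR1-mRFP about as well as gentamicin, but with lacZ it can leave less than one plasmid per chromosome. Your borrowed copy number could be more than tenfold too high, with a minority of cells supplying the activity.

Extract total DNA from the actual lacZ cultures at mid-exponential phase. Quantify the marker and dxs by qPCR, with standard curves of 90–110% efficiency, and calculate:

Copy number = marker copies / dxs copies.

If it falls below one, remeasure the promoters using a gentamicin marker at 300 µg/mL, the better default in this strain. Pilot one construct first, insulate lacZ from marker transcription, and repeat the qPCR.

Also time how long each drug takes to stop wild type, then look for survivors over ten days on antibiotic-free plates. You want rapid, irreversible arrest. Kanamycin's weaker killing may explain poor maintenance, though that link is unproven.

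Fit the model to validated constructs, and confirm your chosen promoters at their chromosomal site.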